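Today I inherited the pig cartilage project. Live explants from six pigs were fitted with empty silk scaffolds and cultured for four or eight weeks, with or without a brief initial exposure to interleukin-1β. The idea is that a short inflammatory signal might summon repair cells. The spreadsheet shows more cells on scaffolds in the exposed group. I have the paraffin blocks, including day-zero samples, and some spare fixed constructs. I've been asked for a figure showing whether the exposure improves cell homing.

I should measure the state of the articular surface and the scaffold cells in the same sections, and put both in the figure. Cartilage can lose its outer layer during long culture, apparently letting chondrocytes escape. Interleukin-1β promotes matrix breakdown, so the spreadsheet might look just like this even if nothing were being summoned.

First I'll cut vertical sections that include the surface and have someone relabel them. The day-zero blocks will show what handling alone did.

I'll then follow the full length of each surface. Smooth earns 0, a missing lamina splendens earns 1, moderate superficial erosion earns 2, and total surface loss earns 3. I can't rely on proteoglycan or collagen II staining, since either can look healthy beneath a peeling layer.

Next come the scaffold cells, scored 0 for none, 1 for one to four, 2 for five to nineteen, and 3 for a confluent sheet. I'll retain raw numbers for cases in between and note outgrowth over the cartilage. Interior cells get their own column, as an empty center might only mean narrow pores.

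Each explant will contribute one summary, tagged by pig. I'll plot both measures by exposure and week, show the plain group difference, and then compare explants of similar grade at the same harvest. I need both comparisons because the exposure may itself cause erosion. Matching hasn't been validated, and if the grades hardly overlap I'll say that homing and release can't be separated.

If the extra cells accompany worse surfaces, I'll suspect release. If surfaces are equally good or better, homing gains support, though cell division remains possible. I'll examine the spares by scanning electron microscopy for delamination and emerging cells, and stain for collagen I in case the arrivals have turned fibroblast-like.

The link rests on correlational work in cattle, and not every lab sees it. I need to check it across these pigs.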